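## PAM50 calls depend on the reference you draw

PAM50 breast cancer subtyping usually centres expression on gene medians from a random subset of tumours with a fixed oestrogen receptor (ER) ratio. It is unsafe to assume that a large, ER-matched subset makes the calls independent of the tumours drawn. In RNA-seq data, about 5% of calls differ between draws, even with hundreds of reference tumours. Microarray calls are also unstable.

## Recentre and classify again

Recentre on the average of within-class averages (AWCA). This cuts between-run disagreement to about 1–2% in RNA-seq data and also reduces it on microarrays.

1. Start with a large, uniformly normalised log2 cohort with representative receptor status.
2. Draw a 60/40 ER-positive/ER-negative subset of at least 50–100 tumours, and subtract its gene medians from all tumours.
3. Assign each tumour to the PAM50 centroid with the highest Spearman correlation.
4. Average each gene within each subtype across the whole cohort, then average those means with equal weights. Omit Normal-like if it is scarce.
5. Subtract this reference from the original log2 values and reclassify.

## Why calls flip

Some tumours correlate almost equally with two centroids. Changing the subset shifts the reference enough to change which centroid wins. AWCA's stability may come from its equal weighting of subtypes or simply from averaging the whole cohort every time. It works within a cohort either way.

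To check a different system, compare agreement across ten starting subsets with and without AWCA, recording the gap between each tumour's top two correlations. If clear-cut calls flip or AWCA does not help, inspect normalisation and cohort composition.

## Where it applies

The gain holds for RSEM-quantified RNA-seq and Affymetrix microarrays. It is a gain in repeatability, which does not establish that the calls are biologically correct. References built from different cohorts disagree more than repeated runs within one cohort.

A saved AWCA reference works for single samples and new cohorts with matching quantification and normalisation. Swapping references between RSEM and FPKM data lowers agreement, so keep them separate. Building AWCA references from small cohorts, ER-positive-only cohorts or NanoString data is untested. In those settings, assume that calls still depend on the reference and that the size of the benefit is unknown.

## The default

Treat the first classification as preliminary. Recentre with AWCA, report the second set of calls, flag near-ties, and save the reference for identically processed samples.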